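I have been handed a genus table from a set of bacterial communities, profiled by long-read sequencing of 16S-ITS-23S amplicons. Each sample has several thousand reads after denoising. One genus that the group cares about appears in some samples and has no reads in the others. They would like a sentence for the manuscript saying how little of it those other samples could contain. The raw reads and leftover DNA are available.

My first instinct is the 95% bound of 3/N for N reads. But the bound is really about 3/(N × r), where r is the organism's recovery relative to the community, and nobody has measured r. These amplicons can miss a genus making up a tenth or more of one sample while detecting it in another, so neither our depth nor our positives give me a ceiling.

What I need most is a test with different primers. I will run short-read 16S on the same DNA, with known positives and extraction blanks. A signal clearly above the blanks makes our zero a false negative. Otherwise, I can quote that assay's validated detection limit as a share of 16S copies.

Meanwhile, I will classify the unfiltered reads, although that cannot reveal failed amplification. Evidence on dropout is thin and varies between labs, so I will also check that every member of a mock community survives our workflow.

Until then, my sentence is: "The genus was not detected, which with this method does not establish absence or low abundance."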